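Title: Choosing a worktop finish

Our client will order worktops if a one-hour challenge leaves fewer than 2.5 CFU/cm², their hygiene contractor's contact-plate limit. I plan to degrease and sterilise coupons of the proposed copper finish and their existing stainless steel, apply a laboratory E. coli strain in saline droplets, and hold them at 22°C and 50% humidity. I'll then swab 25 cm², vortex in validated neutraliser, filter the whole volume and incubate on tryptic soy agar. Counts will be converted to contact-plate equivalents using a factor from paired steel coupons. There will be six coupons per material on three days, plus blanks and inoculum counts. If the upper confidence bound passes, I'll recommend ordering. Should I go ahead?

During the hour on the coupon, a bacterium sits in a shrinking droplet of increasingly concentrated salt. On copper, that liquid also accumulates dissolved metal, helped by chloride, with almost no organic matter to bind it. If the droplet dries, a laboratory E. coli strain may die in large numbers on either material. A pass could therefore reflect desiccation, a small inoculum, or unusually favourable conditions for copper. The steel coupons would reveal the first two, but the ordering rule ignores their result. They would not reveal the third, and real worktops carry residues that protect bacteria.

Continued killing after sampling is less concerning, since the neutraliser is validated and filtration removes dissolved copper. Tryptic soy agar is non-selective and gives injured cells a reasonable chance. Sensitivity is also adequate, because the limit corresponds to about 63 colonies over 25 cm² before conversion, and the whole sample is filtered.

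The conversion is harder to defend. Survivors on copper may have damaged membranes and adhere differently from those on steel. Swabbing, vortexing and filtering could kill cells that would recover if pressed directly onto agar, while copper carried onto a contact plate could have the opposite effect. Vortexing also disperses clumps that a contact plate counts as single colonies. A steel-derived factor could therefore be wrong in either direction on copper, and neither neutraliser validation nor a confidence bound captures that bias.

I would go ahead only after two changes. First, base the decision on the contractor's own contact-plate method, applied directly to separate coupons of both materials. Second, use a realistic challenge, with light organic soil and a load agreed beforehand that leaves steel clearly above the limit at one hour. I would recommend ordering if copper's upper bound then passes. I am fairly confident that the original design risks a pass that would not carry over to the installed worktops.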